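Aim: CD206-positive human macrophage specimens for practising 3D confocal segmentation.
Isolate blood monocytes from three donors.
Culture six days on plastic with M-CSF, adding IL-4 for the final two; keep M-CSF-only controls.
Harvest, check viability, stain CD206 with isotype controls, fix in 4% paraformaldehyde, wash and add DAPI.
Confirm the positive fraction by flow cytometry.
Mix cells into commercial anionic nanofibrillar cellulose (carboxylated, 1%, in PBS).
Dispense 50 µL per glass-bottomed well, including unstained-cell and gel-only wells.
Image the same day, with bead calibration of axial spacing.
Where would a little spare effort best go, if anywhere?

The cells are stained and fixed before they meet the cellulose, which removes most of the ways a matrix could spoil these specimens. Living macrophages might ingest fibrils, change shape or alter CD206 expression in a new material, but fixed cells cannot. The antibody also binds in suspension, so it need not penetrate the gel. The population measured by flow is thus essentially the one being imaged. M-CSF alone can give substantial CD206 expression, so those controls may not be negative, but the isotypes indicate background, and segmentation practice does not depend on a large IL-4 effect.

What does differ between the flow sample and the imaged one is the optical surroundings. Cellulose may scatter light or add background, and the gel-only and unstained-cell wells will show any fluorescence from the matrix or cells. At 1% solids the gel is close to water in refractive index, so axial distances could be distorted with a mismatched objective, which the bead calibration addresses. Some dimming with depth is ordinary in confocal stacks and useful to practise on.

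DAPI is cationic, so carried-over dye could associate with the carboxylated fibrils, and wells without dye would not reveal that. However, the salt in PBS weakens such electrostatic binding, and DAPI binds DNA tightly and becomes much brighter there. Any haze is unlikely to rival the nuclei and would be obvious in the first stack. Salt can also change the gel's consistency, but this material is already in PBS, and it only has to hold nonmotile cells still for a scan. Same-day imaging leaves little time for drying or loss of stain.

The cells will be rounded after harvesting, and some may touch, which limits how closely they resemble tissue macrophages but suits the stated exercise. Three donors supply ample variety in size and brightness. I see no gap worth another preparation step or control, so make the specimens as written and put the spare effort into the segmentation itself.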